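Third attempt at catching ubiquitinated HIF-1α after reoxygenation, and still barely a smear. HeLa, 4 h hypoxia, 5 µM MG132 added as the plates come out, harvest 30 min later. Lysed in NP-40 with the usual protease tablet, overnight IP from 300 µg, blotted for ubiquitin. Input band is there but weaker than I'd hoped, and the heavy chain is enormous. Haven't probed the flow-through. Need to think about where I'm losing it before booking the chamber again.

My best bet is that the conjugates are being stripped after lysis. The tablet doesn't reliably inhibit deubiquitinases, and I'm giving them all night in NP-40. In order of likelihood:

1. I'm losing the chains. I'll lyse straight into hot 1% SDS, boil, shear, then dilute tenfold into NP-40 buffer with 20 mM fresh NEM. That also recovers nuclear HIF-1α and removes ubiquitinated partners.
2. MG132 goes in too late. HIF-1α lasts only minutes in oxygen, which would explain the weak input. I'll add 20 µM for the last hour of hypoxia, using pre-equilibrated medium, and harvest 10 and 30 min after reoxygenation.
3. Capture is poor. I'll use 1 mg of lysate for 3 to 4 h, with an antibody that recognizes denatured protein.

The heavy chain runs well below my smear, so I can cut the membrane at 75 kDa or use a light-chain-specific secondary. A 6% gel and wet transfer should help the large conjugates.

Before booking, I'll blot any saved input and flow-through for HIF-1α. Similar bands would mean poor capture. I can also compare both lysis methods on normoxic cells given MG132 for 4 h, which needs no chamber. If that still gives little smear, I'll pull down with TUBEs from native lysate containing NEM and blot for HIF-1α.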